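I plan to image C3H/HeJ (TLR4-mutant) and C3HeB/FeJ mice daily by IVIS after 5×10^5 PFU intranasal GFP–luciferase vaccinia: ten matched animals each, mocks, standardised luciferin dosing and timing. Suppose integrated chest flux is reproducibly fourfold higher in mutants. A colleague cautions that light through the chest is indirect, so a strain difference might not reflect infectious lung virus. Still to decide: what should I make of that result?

The light I collect depends on how much luciferase infected cells make, how well it is supplied with substrate, and how much light escapes the chest. A ratio between strains cancels the last two only if they are similar in both groups, so I need to ask whether they would be.

Optically, these are closely related substrains with the same agouti coat and similar build. With matched animals and consistent positioning, I see no reason for one chest to transmit four times as much light. Mocks only establish background, so it is this physical similarity that I am relying on.

Illness could break the symmetry, because the mutants may become thinner, colder and more congested. Weight loss could improve transmission a little, and leaky vessels could improve luciferin access. On the other hand, cooling, poor perfusion and consolidated or bloody lung would tend to dim the signal. With standardised dosing and timing, I would roughly expect net effects of tens of percent, well short of a reproducible fourfold increase.

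Then I consider whether reporter expression could come apart from infectious virus. Luciferase can be made in cells that never produce progeny, so the relationship need not be exactly proportional. But the enzyme turns over within hours in cells, so it reflects ongoing viral gene expression, and both strains receive the same virus. The mutants would need about four times more expression per infectious particle to explain the whole difference, and nothing here suggests that.

I would read the result as a greater viral burden in the chests of C3H/HeJ mice, most likely including more infectious lung virus, consistent with TLR4 helping to control vaccinia. I would report it as fourfold higher bioluminescence. Plaque assays on lungs near the peak would put a number on the titre difference, and I expect them to agree in direction.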